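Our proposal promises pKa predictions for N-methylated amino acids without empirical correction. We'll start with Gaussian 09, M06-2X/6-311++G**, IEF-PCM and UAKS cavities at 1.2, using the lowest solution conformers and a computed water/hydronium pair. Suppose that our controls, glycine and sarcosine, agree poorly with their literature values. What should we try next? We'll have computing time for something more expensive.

Before buying a better description of the electrons, consider where the model assumes they are. You are dividing space into solute and solvent at a fixed surface, yet some electronic charge inevitably falls on the solvent side. The amount differs between an acid and its conjugate base, so mishandling it can shift a whole series, however good the underlying quantum chemistry.

With your setup, amino acid values can run about two units high, probably in part because their anions and zwitterions leak most. Mistaking that for basis incompleteness would waste your allocation: 6-311++G(2df,2pd) tends to raise the predictions further.

So if the controls overshoot, keep the basis and change to D-PCM with explicit escaped-charge compensation. Only the single points need repeating, water and hydronium included. Specify `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, followed in the PCM section by `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Look for the compensation in the output, because the improvement, around 0.5–1 unit in root-mean-square error for ordinary amino acids, depends on it. Then check that the signed errors shrink for sarcosine as well as glycine before moving on to the other methylated compounds.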